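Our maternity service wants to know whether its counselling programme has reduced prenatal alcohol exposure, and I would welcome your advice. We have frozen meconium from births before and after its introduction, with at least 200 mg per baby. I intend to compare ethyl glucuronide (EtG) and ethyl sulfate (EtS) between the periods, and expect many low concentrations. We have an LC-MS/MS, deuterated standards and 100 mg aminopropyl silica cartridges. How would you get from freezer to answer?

Your comparison depends on small peaks, so cleanup matters most. Eluting everything with ammonia in methanol would bring along interferences that could obscure them.

Homogenize 200 mg with your standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. For the cartridge, use fresh solvents in 1 mL portions. Condition with methanol and then 1% aqueous formic acid, load, rinse with methanol and dry.

Now collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. Choosing acetonitrile is what holds EtG and the contaminants back. Follow with 1% formic acid in methanol, which at this point dislodges contaminants but leaves EtG. Discard it along with a further methanol rinse, and dry for 3 minutes. Then raise the formic acid to 3% in methanol and collect EtG in another tube.

Take each eluate to dryness separately, since wet pooling produces suppressing ammonium formate. Redissolve in 100 µL of 0.1% aqueous formic acid.

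Evidence for the cleaner extracts is only qualitative, so examine all fractions from spiked meconium on your cartridges. Finally, mix both periods within batches, calibrate in blank meconium, and compare the proportions above a cutoff chosen beforehand.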